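Liquid from boiled bacterial spores absorbs at 270 nm, and this absorbance, read against buffer, is commonly taken to measure their dipicolinic acid. However, mutants with almost none can read high, because unidentified material absorbs there too. A severe defect then passes as normal.

Drug tests on red fluorescent parasites inside macrophages can mislead similarly. Some plant flavonols add light that looks like surviving parasites, probably because compound held in the cells fluoresces. In both assays, the specimen does something to the light that its blank does not.

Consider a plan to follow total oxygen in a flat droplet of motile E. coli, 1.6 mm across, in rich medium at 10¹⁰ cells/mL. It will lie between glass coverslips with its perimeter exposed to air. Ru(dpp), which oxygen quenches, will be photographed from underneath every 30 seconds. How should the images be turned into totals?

We should ask what this droplet will contain that a calibration sample will not. The answer is a sediment. Respiration confines oxygen to roughly the outer 300 µm, and cells deeper inside lose motility and carpet the bottom glass. Like the unknown absorber or the flavonol, this carpet alters the reading independently of the target, although it does so by scattering. The darkened centre appears oxygenated, and the total comes out too high.

Matching the standards for cell density will not reliably help, since mixed suspensions have no carpet. Instead, take a bright-field image with each exposure and use it to mask the dense core, verifying under high magnification that the cells there have stopped. Redraw the mask for every frame, as cores can appear within minutes and erode over about an hour. Record the masked area as anoxic by inference, then convert and integrate over the swimming shell alone.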